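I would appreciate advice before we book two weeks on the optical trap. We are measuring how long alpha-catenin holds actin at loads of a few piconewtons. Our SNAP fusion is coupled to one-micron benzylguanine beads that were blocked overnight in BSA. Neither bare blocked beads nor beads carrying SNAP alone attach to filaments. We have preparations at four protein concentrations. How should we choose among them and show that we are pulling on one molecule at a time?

Most people would count every bead that attaches and choose the preparation where a tenth do. However, that count may include beads that bind once and then fall silent, probably because force plucks adsorbed catenin off the BSA. They exaggerate activity, and their weak anchors may shorten the apparent lifetime. Neither of your controls contains catenin, so neither would warn you.

1. Add the missing control. Leave benzylguanine off one batch, but block it, add the whole SNAP-catenin fusion, wash and test as usual. Keep your protein-free control. This behavior is documented only qualitatively, for one protein, so let your batch tell you how common it is.

2. Insist on rebinding. A bead becomes active at its second separate loaded event. Report those that stop at one, leave them among the beads tested, and omit their durations. Should ligand-free beads qualify, wash more stringently or ask for more events.

3. Wait long enough. Obtain the rate k from rebinding beads and make exp(−kT)(1 + kT), the chance of overlooking a real molecule in time T, small. At three events per minute, two minutes gives under 2%. Confirm actin contact for the whole period.

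4. Choose the preparation whose corrected active fraction f is near 0.1. Calculate λ = −ln(1 − f), then 1 − λexp(−λ)/f, which predicts several molecules on about 5% of active beads. Repeat with the once-only beads added for a conservative figure.

5. Gather tens of events from each active bead, using its lifetimes only if every release is a single step. Stepwise releasers remain active. Compare their share with the prediction, as it can reach 30% even here.

Trust the outcome when ligand-free beads hardly ever qualify, activity rises across your concentrations, and beads agree on lifetime. This plan assumes that catenin survives pulling and rebinds observably, and it cannot prove that the binding unit is a monomer.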